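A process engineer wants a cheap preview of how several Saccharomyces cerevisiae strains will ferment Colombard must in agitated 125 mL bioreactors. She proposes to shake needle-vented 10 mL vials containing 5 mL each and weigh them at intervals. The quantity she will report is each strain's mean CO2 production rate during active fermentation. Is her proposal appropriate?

**1. When does shaking cause trouble in vials like these?**

It matters when the aim is the tightest replicates or a comparison of end products. Static 5 mL repeats best, followed by shaken 5 mL and then shaken 3 mL. Shaking usually lowers acetic acid at 5 mL, but at 3 mL it gives acetic acid and acetaldehyde far above wine levels despite normal mean CO2 curves. Laboratories' results differ, so such work calls for checking scatter and concentrations in parallel static and shaken vials.

**2. Which detail decides this case?**

She is modelling the mean kinetics of an agitated bioreactor. Shaken 5 mL vials resemble those vessels in mean kinetics and, except for lag phase, in repeatability. Neither lag time nor end products enter her report.

**3. What should she do?**

Static vials would ferment more slowly and represent her reactors less well. She should shake the 5 mL vials as proposed, divide mass lost by elapsed time and must volume, and report the replicate average for each strain.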